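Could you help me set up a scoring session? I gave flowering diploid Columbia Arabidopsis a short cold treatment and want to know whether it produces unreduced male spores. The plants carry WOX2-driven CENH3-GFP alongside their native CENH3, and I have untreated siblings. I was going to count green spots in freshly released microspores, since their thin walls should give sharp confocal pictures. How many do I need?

Let the treated spores reach the late uninucleate stage, then score three replicates of at least 100 per treatment. Freshly released spores have no WOX2-driven signal yet. Like meiocytes and tetrads, they typically contain one green autofluorescent dot, which lasts until the mid-uninucleate stage. Reduced and unreduced spores could therefore both score as one.

To locate the right buds, image a series from an untreated sibling and a nontransgenic plant at identical settings. You want the stage where the nontransgenic dot is gone and the reporter dots are clear. Labs have had mixed results with this timing, so confirm it on your plants.

Choose enlarged, vacuolate spores with one decondensed nucleus, and take z-stacks through all of it. Skip cells with doublets, which have entered mitosis, and older pollen, whose nuclei are hard to count.

Compare the full treated and untreated distributions. Most normal spores will show five dots, with a minority showing fewer. Treat ten dots, or just under ten, as probably unreduced, because neighboring centromeres can merge.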